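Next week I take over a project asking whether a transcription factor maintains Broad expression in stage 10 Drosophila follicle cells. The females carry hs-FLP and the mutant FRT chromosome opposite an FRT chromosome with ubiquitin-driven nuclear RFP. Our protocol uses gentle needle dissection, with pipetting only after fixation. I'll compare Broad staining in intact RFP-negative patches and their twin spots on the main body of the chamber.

Does the late stage matter? It would if I were relying on actin-Gal4/tub-Gal80 MARCM, where one set of stocks shows apparently leaky GFP from stage 6. My clones are marked by RFP loss, with neither Gal4 nor Gal80 involved, so that cutoff doesn't apply. The protocol already limits the damage that can imitate clones, and the twin spots lie away from the naturally brighter polar and stalk cells. I'll keep the routine exclusion of damaged patches and score Broad at stage 10 as planned.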